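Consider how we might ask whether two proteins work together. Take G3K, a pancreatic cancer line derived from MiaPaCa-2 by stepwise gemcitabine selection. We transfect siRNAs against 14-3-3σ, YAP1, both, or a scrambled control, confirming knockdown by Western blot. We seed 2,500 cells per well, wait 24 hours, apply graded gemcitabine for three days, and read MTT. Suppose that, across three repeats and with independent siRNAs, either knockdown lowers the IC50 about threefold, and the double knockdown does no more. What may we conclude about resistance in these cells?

Your signal starts with cells selected in gemcitabine, which may have acquired unusual dependencies. That limits extrapolation to other tumours, but it cannot undermine a conclusion about G3K itself, where every comparison shares the same background.

The siRNAs then have to remove their targets. Sharing transfection capacity could weaken each knockdown in the double, but the loss would need to be substantial to turn the roughly ninefold shift expected from independent effects into threefold. Your Westerns would show that, and independent sequences make off-target explanations unlikely.

Finally, surviving cells turn MTT into formazan, while dead cells and missed divisions both appear as lost colour. Knockdown could change growth or formazan per cell, but normalising each curve to its own untreated wells removes much of this, and slower growth would tend to blunt gemcitabine's action. An assay floor is also unlikely, because a threefold shift should leave a resistant line well above parental sensitivity.

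With comparable depletion in the double, you may conclude that both proteins contribute to gemcitabine resistance in G3K and act non-additively, which supports a shared or interdependent pathway. This does not establish their order or physical binding, and any remaining resistance may reflect residual protein or other mechanisms.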